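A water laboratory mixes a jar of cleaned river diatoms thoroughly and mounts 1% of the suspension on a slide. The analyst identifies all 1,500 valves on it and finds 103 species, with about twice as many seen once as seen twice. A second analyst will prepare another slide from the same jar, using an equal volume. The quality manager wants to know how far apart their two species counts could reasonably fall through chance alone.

Mixing makes each species' count approximately Poisson, with some mean λ. The species appears on a slide with probability 1 − exp(−λ), so its presence has variance exp(−λ) − exp(−2λ).

Summing over species gives the variance of the slide's richness. That sum also equals the expected richness of two slides pooled, minus that of one. Under a logseries, n valves yield α ln(1 + n/α) species on average, so

Var(s) = α ln(1 + 2n/α) − α ln(1 + n/α).

For n much greater than α, this approaches Fisher's classical limit, α ln 2.

The derivation describes only repeated counts at the size examined. Attached to a total projected for the whole jar, it would omit the uncertainty of extrapolating from 1% and be much too small. The manager is asking about another slide of equal volume, so the classical result is the right one.

Solving 103 = α ln(1 + 1,500/α) gives α ≈ 25 and a variance near 17. Two independent counts differ with standard deviation √34, about 6. They should agree within roughly 12 species 95% of the time.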